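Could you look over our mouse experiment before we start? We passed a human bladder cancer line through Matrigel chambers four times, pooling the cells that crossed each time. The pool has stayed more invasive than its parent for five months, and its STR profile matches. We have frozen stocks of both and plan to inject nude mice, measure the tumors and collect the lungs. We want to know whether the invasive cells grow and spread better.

Your pool may still hold many parental-like cells, and they could produce nearly every lesion. Neither stable invasion nor an STR match excludes this, so plan to identify which cells grow.

First, compare parent and pool by DNA-content flow cytometry and copy-number profiling. Sort distinct peaks before profiling, since bulk DNA blurs mixtures. If nothing distinguishes them, consider barcoding characterized clones.

Next, measure each population's share of the actual batch you inject. Keep unfixed tissue from every tumor and accessible metastasis, freezing some for DNA. If ploidy is your marker, stain nuclei with DAPI and exclude doublets and mouse stroma.

The decisive comparison is the selected population's share of human tumor nuclei in each lesion against its share of the inoculum. Confirm ancestry with a copy-number difference, because ploidy can change, and credit growth and spread only to the populations you recover.

If the selected cells dwindle, they were at a disadvantage in that mixture and host. To learn whether they form tumors alone, purify them, retest invasion and inject them separately.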